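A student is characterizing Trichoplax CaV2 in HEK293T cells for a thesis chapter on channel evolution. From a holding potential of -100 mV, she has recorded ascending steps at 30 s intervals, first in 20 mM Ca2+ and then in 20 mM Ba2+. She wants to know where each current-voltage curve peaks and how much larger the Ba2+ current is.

Write the peak current on sweep n as M(n) = A(n) × I(V), where I(V) is the full response at that voltage and A(n) is the fraction remaining. The measured curve has the right shape only if A stays constant.

In Ca2+, it does at her interval. In Ba2+, this channel's A falls from pulse to pulse, even with 60 s rests. Because voltage rises with n, positive steps lose the most, probably displacing the peak negative. The Ba2+/Ca2+ ratio also comes to depend on pulse history.

She therefore needs to hold A steady, which a brief, strong hyperpolarization does by an unknown mechanism. Every sweep should run from -100 mV to -200 mV for 50 ms, directly to the test voltage for about 200 ms, and back to -100 mV for 30 s.

She should use this waveform in both ions, choosing cells with roughly 100 pA of Ca2+ current to limit voltage error in Ba2+. Repeated +10 mV steps, with leak monitored, should confirm that prepulsing steadies Ba2+ responses and leaves Ca2+ responses unchanged.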